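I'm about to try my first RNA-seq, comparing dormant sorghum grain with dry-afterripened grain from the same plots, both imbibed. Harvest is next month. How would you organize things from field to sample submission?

I'd use four plots as biological replicates, splitting each between treatments for eight libraries.

1. Before harvest, practice extractions on spare grain and get the facility's requirements. Agree on accepting RNA integrity numbers (RIN) near 6.

2. Harvest at physiological maturity (black layer), dry gently to about 12% moisture, and test germination immediately, since some sorghums have little dormancy.

3. Seal half of each lot at minus 20 °C to preserve dormancy. Afterripen the rest dry at about 25 °C, testing fortnightly until germination exceeds 90%, often in one to three months. Retest the frozen half too.

4. Imbibe both together at 25 °C, sampling before any radicles emerge. Around 8 to 12 hours is a starting point, but confirm it with a pilot and keep parallel germination dishes.

5. Dissect 20 to 30 embryos per sample into liquid nitrogen, and store duplicates at minus 80 °C. Use whole grain only if endosperm responses matter, because starch complicates extraction.

6. Extract in random order using CTAB with lithium chloride or a kit for starchy seeds, then treat with DNase. Aim for 1 µg, with RIN above 7 in dormant samples. Afterripened grain may score a unit or two lower despite germinating well, probably because warm storage damages RNA. Any gap in sorghum is uncertain, so pilot both groups first.

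7. Ship on dry ice early in the week, keeping aliquots. Request stranded poly(A) libraries in one batch, with 25 to 30 million read pairs each. If afterripened RINs are clearly lower, use plant rRNA depletion for both groups instead.

Keep plot identities on every tube so you can analyze the samples as pairs.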